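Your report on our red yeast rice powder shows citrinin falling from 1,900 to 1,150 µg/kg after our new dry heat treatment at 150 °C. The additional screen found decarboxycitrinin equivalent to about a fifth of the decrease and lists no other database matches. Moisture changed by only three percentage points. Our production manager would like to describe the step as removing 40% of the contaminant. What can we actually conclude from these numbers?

You can conclude that measurable citrinin fell by about 40% in the samples tested, but not that 40% of the contaminant was removed or that the powder is safer. Moisture changes that figure by only about two percentage points.

Of the 750 µg/kg decrease, decarboxycitrinin explains roughly 150, an estimate unless it was measured against its own standard. The other 600 µg/kg is unaccounted for. It has probably become other degradation products, bound to starch or protein in the powder or become harder to extract. An absence of database matches doesn't exclude these, because the screen only recognises listed compounds that extract and ionise. Some heating products of citrinin are toxic, and bound forms might be released during digestion.

Defensible wording would be: "Dry heating at 150 °C reduced extractable citrinin by approximately 40% in this trial. The products and their toxicity have not been fully characterised."

The remaining 1,150 µg/kg is also over eleven times the EU limit of 100 µg/kg for red yeast rice supplements, so hold the lot and check your market's requirements.

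To go further, test paired samples from three batches, with spike recoveries in the heated powder, enzymatic digestion and an untargeted comparison before and after heating. Amylase should release any starch-bound citrinin in a decarboxylated form with sugar still attached, so request a search for that glucose conjugate (m/z 369.154), though its amount can only be estimated. For compliance, a low-citrinin strain or better fermentation control is more promising than extra heat.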